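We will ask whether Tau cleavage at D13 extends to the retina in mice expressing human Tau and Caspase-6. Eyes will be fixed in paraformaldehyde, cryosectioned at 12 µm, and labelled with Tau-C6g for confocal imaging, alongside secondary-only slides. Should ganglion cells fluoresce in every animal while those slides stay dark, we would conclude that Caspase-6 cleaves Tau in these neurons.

That conclusion uses a reproducible, plausible location to establish a molecule's identity. An antibody that binds the wrong cellular component will also label the same cells in every animal, and omitting it will also abolish the signal. The proposed result fits either explanation.

There is a specific reason for doubt. In paraffin sections of brain, Tau-C6g labels neurons in wild-type mice, which lack its epitope. What it binds is unknown, so I can only suspect the same in frozen retinal sections. If it happens there, the authors would be announcing retinal cleavage on the strength of an unrelated target.

As designed, the result would show immunoreactivity without establishing D13 cleavage. The staining would become credible if wild-type retina were blank and preadsorption with cleaved Tau removed the signal. I recommend making a denaturing blot the primary readout. Digest 200 ng of recombinant human Tau with 330 ng of active Caspase-6 at 37°C for one and four hours, and run it beside undigested Tau and about 20 µg of each retinal lysate. Cleavage requires a Tau-sized band absent from wild-type retina and undigested Tau, and naming Caspase-6 requires an increase over Tau-only mice. Because the antibody can miss cleaved brain Tau on blots, the proposal should state in advance that a negative retinal blot will be inconclusive.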